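A clearing spin is supposed to rid a worm homogenate of debris before its proteins are measured. Without detergent, it also brings down membranes and whatever is bound to them, in proportions that can differ between genotypes. A protein that has merely moved then appears to have declined.

The general difficulty is that a routine separation can respond to the very condition under study. Only by examining both portions can one tell a change in amount from a change in location.

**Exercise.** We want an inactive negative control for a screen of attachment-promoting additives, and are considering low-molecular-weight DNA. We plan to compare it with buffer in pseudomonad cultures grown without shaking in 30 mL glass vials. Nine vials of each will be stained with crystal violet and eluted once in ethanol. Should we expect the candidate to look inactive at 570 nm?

**Solution.** Elution is a separation too, and the additive may influence what dissolves. Any signal shifted into the unread portion will be scored as absent.

The ethanol corresponds to the cleared homogenate, and the stained wall to the pellet. The worms show a false difference, whereas here the danger is a false match. Some pseudomonad films withhold more dye when grown with this kind of DNA, so the candidate may well look inactive while increasing staining, and become a misleading baseline for the screen.

Treatment-dependent retention can survive any amount of careful replication, so the candidate must pass a second measurement. Save all eighteen vials after draining off the ethanol. Cover each stained ring with the same volume of 10% acetic acid, elute for an hour, and read at 570 nm against that solvent. Accept the control only if neither fraction differs meaningfully from its buffer counterpart.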